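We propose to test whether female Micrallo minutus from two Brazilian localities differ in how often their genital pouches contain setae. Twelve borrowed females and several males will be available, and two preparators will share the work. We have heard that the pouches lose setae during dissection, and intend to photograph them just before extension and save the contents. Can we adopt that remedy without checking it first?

Rationale. Early photography and collection are cheap enough to start immediately, but their timing needs a check. A packed pouch in this species loses most of its loose setae when the last segment is extended, and later images understate what it held. The extending movement is the leading suspect, with manipulation and moving fluid as less likely causes. Should those contribute, a picture taken just before extension could already be late, and differences in handling could pass for differences between localities.

Initial check. The first few females with lodged setae will be photographed in three states: retracted, handled in fluid but unextended, and slowly extended. Views will be identical, and released setae will be counted at each step. Both preparators will defer brushing, squeezing and flushing until the first image is secured.

Imaging. Preparations will be held in ethanol under glass, with 30 photographs at 3× combined into each focus stack. Extended views will supply the anatomy.

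Choice of scoring image. If shedding is confined to extension, we will keep the proposed timing. If it begins sooner, we will try imaging ahead of the earlier step and inspect the dish for setae lost before that picture.

Recovered material. Each side's contents will go into a separate labeled vial. Males and females will have their own dishes and instruments. We will compare setal length, thickness and shape with both sexes and examine the pouches for sockets. We expect the setae to prove to be the male's, passed on in copulation, but will report pouch occupancy without converting it to a mating rate.

Analysis. Both pouches will be scored, with unequal filling treated as a difference in contents between symmetrical structures. For each locality, we will divide the number of females with any lodged setae by the number examined.

Decision. We will photograph early from the first specimen onward, and fix the scoring stage only after the three-state check.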